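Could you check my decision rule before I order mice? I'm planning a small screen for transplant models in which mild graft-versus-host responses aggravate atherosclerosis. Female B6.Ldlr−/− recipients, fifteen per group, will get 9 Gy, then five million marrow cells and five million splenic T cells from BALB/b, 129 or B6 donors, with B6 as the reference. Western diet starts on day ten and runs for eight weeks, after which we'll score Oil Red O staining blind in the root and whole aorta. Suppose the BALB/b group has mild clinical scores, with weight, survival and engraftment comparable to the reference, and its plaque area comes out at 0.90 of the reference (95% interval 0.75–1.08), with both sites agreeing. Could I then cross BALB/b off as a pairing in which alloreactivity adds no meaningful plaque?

Your interval is reasonably tight: an upper limit of 1.08 argues against much extra plaque relative to B6 donors, and blind scoring at two agreeing sites makes a regional miss unlikely. Could sickness have hidden an increase? Comparable weight and survival argue against poor intake or loss of the worst affected mice. Engraftment is comparable too, and irradiation is shared. Both donors supply LDL receptor positive cells, so that doesn't separate them either.

Now I think about what the graft becomes. BALB/b shares the B6 MHC, so its T cells can respond to minor antigens, as you intend. But the marrow also replaces the recipient's blood system, including the monocytes that enter the artery and become the foam cells you stain. Your test plaques will therefore contain largely BALB/b macrophages, and your reference plaques B6 macrophages. The BALB background is relatively resistant to atherosclerosis and differs in macrophage and T cell behaviour. How much of that resistance would transfer with marrow here is unknown, and labs have reported mixed results on such transfer, but good engraftment offers no protection against it.

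That leaves two readings of 0.90. Alloreactivity might add nothing, or it might add plaque to a lower baseline set by BALB/b blood cells. More mice in the same groups would not separate them, and the 129 comparison has the same ambiguity.

So no, you could conclude that this transplant gives little or no more plaque than the B6 transplant, but you couldn't cross off an alloreactive contribution. I'm confident of that limit, although masking itself is only a risk. Before ordering, add a group receiving marrow without splenic T cells for each donor, including B6, and use T cell depleted marrow throughout. Cross BALB/b off only if the effect of adding its T cells, relative to the effect of adding B6 T cells, has an interval excluding the increase you consider meaningful.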